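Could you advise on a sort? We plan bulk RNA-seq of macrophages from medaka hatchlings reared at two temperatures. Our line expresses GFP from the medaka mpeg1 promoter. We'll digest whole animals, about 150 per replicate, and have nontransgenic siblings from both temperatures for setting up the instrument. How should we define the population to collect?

Most people would worry about autofluorescent pigment cells, but your nontransgenic siblings will show where those fall. My concern is letting one promoter name a cell type across all the tissues of another species. Lineages share genes, and whichever ones share your marker will have their properties attributed to your target. In mice, a driver selective for touch-sensing Merkel cells in skin can label mostly other cells in the mouth, whose pressure responses are then misassigned.

For you, a temperature effect on some other green population could be reported as a macrophage response.

In whole zebrafish larvae, even at five days, the *mpeg1.1* reporter collects metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They really express the gene, so autofluorescence gates retain them. For medaka this is only a suspicion, which single-cell sequencing of a pilot GFP sort from each temperature should settle. If essentially all are macrophages, sort on GFP. Otherwise, add an independent reporter, with *mfap4* as a candidate, and confirm that double-positive cells lose the other populations' markers before making bulk libraries.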